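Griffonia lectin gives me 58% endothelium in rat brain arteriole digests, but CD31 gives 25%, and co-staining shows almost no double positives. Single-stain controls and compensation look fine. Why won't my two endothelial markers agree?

Your lectin-positive cells are probably smooth muscle, and CD31 is closer to your true endothelial fraction. Although Griffonia lectin marks endothelium in mouse brain, in rat brain arterioles dissociated with Liberase TM and trypsin it can label smooth muscle and leave CD31-positive cells unstained. That fits both your lack of double positives and the size of the lectin population. Griffonia recognises terminal alpha-galactose, which isn't exclusive to endothelium, but whether species, digestion or reagent explains this pattern is unclear. It may not hold in every lab, so confirm it in your own digest.

The next candidates are microglia and perivascular macrophages, which bind this lectin well, although 58% would imply a lot of attached parenchyma. Dead cells and matrix debris can also bind it. Adding CD45, CD11b, a viability dye and a nuclear stain will let you exclude these. Enzymatic loss of CD31 is less likely to be the whole explanation, because the cells that retain it should still be double positive.

The quickest test is to stain with lectin and CD31, then fix, permeabilise and add alpha smooth muscle actin. If the lectin-only cells are actin-bright, you have your answer. For confirmation, sort both populations and run qPCR for Myh11 and Acta2, Cldn5 and Pecam1, and Aif1 and Ptprc. Include a tube with lectin preincubated in 200 mM galactose, which should remove sugar-specific binding, and keep calcium in the staining buffer with no EDTA.

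If the lectin-only cells do turn out to be endothelial, shorten the digest or use a gentler enzyme, and verify your CD31 antibody's rat reactivity. Staining an intact arteriole alongside the digest will help show whether the enzymes changed either pattern.

For now, count endothelium as live, CD45-negative, CD31-positive cells, and don't use the lectin to select or deplete it. Report lectin-positive, CD31-negative, CD11b-negative cells as presumptive smooth muscle, as a percentage of live single cells. Once confirmed, that gate is a cheap way to sort them alive. Repeat the co-stain whenever you change the lectin, enzymes or disease model.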